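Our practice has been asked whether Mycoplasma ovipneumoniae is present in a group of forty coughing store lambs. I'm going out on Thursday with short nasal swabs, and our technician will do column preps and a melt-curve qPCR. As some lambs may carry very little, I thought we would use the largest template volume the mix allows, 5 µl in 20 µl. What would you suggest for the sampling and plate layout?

Take long swabs and sample the nasopharynx. Guide each one ventromedially through a nostril, using the distance to the inner corner of the eye as your depth. This site yields more organism and cleaner DNA, whereas nasal swabs can miss most carriers however you run them.

Drop the idea of maximum template. Nasal preps can reach 100 ng/µl, putting 500 ng into your reaction, and roughly 200 ng is already an informal warning level. Inhibition that survives the column can turn infected lambs negative.

Measure the DNA, then give each lamb two wells with 2 µl of template, one neat and one diluted 1:10. A correct melt peak in either counts. With nasal material, dilution may increase detections severalfold, although supporting data are sparse and clean deep swabs may gain little.

The diluted well should lag by about 3.3 cycles. A much shorter lag, an earlier signal or a diluted-only positive points to inhibition. Choose future dilutions by which well finds more lambs, and check some positives and negatives by sequencing nested rpoB products.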